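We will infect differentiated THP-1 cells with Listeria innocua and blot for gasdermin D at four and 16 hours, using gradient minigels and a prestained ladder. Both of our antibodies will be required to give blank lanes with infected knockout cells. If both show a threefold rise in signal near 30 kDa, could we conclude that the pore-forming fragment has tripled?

Most reviewers would worry about cross-reaction with a bacterial protein, but the infected knockout lanes cover that.

My concern is that one apparent band is taken to contain one molecular species. A gel sorts by mobility, so different molecules that move alike are tallied together. In plasmid analysis, a large DNA circle opened by a nuclease can land on a linear plasmid of similar length, and two are recorded as one.

Here the unnoticed companion would be another gasdermin D fragment, which would also vanish in the knockout. It could supply some or all of the rise, so you could claim only an increase in gasdermin D fragments of approximately 30 kDa.

There is a specific reason to check. With mycobacteria, THP-1 cells can produce a doublet here that two different antibodies recognise, and only its upper member matches the pore-forming fragment. Whether Listeria does this needs testing. Please add THP-1 cells treated with 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. Run them beside your samples on a 12% Bis-Tris gel until bands 1–2 kDa apart separate. Calculate the increase from the co-migrating band alone, and report any other as unassigned.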